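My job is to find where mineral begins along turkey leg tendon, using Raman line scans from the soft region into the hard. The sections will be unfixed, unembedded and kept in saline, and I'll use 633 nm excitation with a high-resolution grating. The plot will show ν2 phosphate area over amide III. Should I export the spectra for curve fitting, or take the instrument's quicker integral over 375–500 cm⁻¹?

Resin bands are the usual anxiety with sections, but mine won't be embedded. What does give me pause is looking for a trace of one substance in a great deal of another. If the bulk material registers at the same wavelengths, the reading is a sum whose parts can change independently. Microbiologists have this trouble in brown wood extracts, where bacteria can lighten the broth while clouding it, so optical density understates their growth.

My broth is collagen, and its share of the signal will change along the scan. In bone, the matrix is known to give a shoulder near 393 cm⁻¹, on the flank of ν2. If tendon does likewise, the integral will show mineral in tissue that has none, and I could place the onset too far into the soft region. That is only a suspicion for tendon, so I'll check an EDTA-demineralised section for signal at 380–410 cm⁻¹.

I'll export and fit, then. Any residual baseline gets anchored near 370–378 and 495–505 cm⁻¹, since pinning it on a shoulder would cut away phosphate. Assuming that the check shows one, I'll model 375–500 cm⁻¹ with an organic Gaussian near 392 cm⁻¹ and four phosphate Gaussians, kept too narrow to swallow it. Only those four areas go into the plot.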